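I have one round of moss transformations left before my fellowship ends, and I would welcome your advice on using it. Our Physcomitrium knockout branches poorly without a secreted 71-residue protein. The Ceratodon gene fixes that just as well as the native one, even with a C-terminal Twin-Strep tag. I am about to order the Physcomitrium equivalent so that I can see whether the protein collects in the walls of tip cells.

Plan that round so it survives your new fusion being completely inactive. Swapping genes successfully tells you little about whether both small proteins can accommodate the same tag.

Transform a single Strep version and a version tagged after the signal peptide as well, and keep the tagged Ceratodon line growing. Quantify branching against wild type, knockout and untagged complement, since even a dead fusion can reach the wall. If only the Ceratodon fusion rescues, present its images as a surrogate. Order an antibody now to check the untagged native protein in wall fractions.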